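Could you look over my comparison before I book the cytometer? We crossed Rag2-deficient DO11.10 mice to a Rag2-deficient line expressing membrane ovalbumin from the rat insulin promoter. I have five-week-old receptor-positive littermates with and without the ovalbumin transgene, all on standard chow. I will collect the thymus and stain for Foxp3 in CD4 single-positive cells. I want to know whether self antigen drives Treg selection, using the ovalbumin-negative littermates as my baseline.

The usual approach treats antigen-negative littermates as a Treg-free baseline, and its flaw is that this can fail in the intestine. Rag-deficient DO11.10 mice that have never met ovalbumin can exceed wild type in the Foxp3+ share of gut CD4+ T cells, although splenic Tregs are scarce. Cross-reactive food or microbial antigen probably converts them locally. The population shrinks on purified diet and resembles thymic Tregs by Helios, Neuropilin-1 and DNA demethylation. Reports from different labs are mixed, so anyone sampling the periphery should check untreated animals for each tissue and diet.

You are measuring the thymus. Without ovalbumin it offers this receptor no selecting agonist, and without Rag there are no endogenous chains to supply another specificity. Conversion in the gut does not affect that baseline, so go ahead with your design.

1. Confirm the receptor, ovalbumin and Rag2 genotypes of every mouse, and balance the groups by sex and litter.
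2. Remove each thymus, trim away the neighboring lymph nodes, make a suspension and count the live cells.
3. Stain for viability, CD4, CD8, CD25 and the transgenic receptor with KJ1-26. Then fix, permeabilize and stain for Foxp3.
4. Include a wild-type thymus to show that the Foxp3 stain worked, and a fluorescence-minus-one control to help place the gate.
5. Gate on live, single, CD4+ CD8-negative KJ1-26+ cells, and record the Foxp3+ percentage. Expect essentially zero in the ovalbumin-negative mice.
6. Calculate Tregs per thymus by multiplying the live cell count by the fraction of live cells in your final Foxp3+ gate. Self antigen also deletes thymocytes, which can raise the percentage without adding Tregs.
7. Compare the genotypes with each mouse as one replicate.

If both frequency and number rise with the ovalbumin transgene, you can conclude that self antigen promotes thymic Treg selection. You need no extra diet groups or depletion step.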